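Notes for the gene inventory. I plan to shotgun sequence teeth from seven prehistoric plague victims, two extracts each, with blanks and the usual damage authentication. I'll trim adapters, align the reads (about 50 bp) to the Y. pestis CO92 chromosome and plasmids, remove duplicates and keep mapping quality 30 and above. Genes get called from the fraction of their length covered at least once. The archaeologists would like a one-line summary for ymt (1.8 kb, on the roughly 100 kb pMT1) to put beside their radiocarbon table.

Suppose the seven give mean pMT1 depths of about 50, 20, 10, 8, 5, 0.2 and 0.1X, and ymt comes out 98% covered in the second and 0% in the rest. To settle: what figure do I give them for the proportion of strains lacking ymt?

Shotgun reads fall roughly at random along a plasmid, so an empty gene indicates absence only if reads should have landed there. With 50 bp reads, a 1.8 kb gene should collect about 36 reads per 1X of depth. The four negatives at 5X to 50X should therefore have had roughly 180 to 1,800 reads, and those absences are secure. The 20X sample shows that ymt maps well when present.

Are the two shallow samples too thin to count? At 0.2X I'd expect about seven reads, and at 0.1X about 3.6. The Poisson chances of seeing none if the gene were there are roughly 0.1% and 3%. Uneven coverage would raise these somewhat, but both results favour absence, especially with four other strains clearly lacking the gene. I'll count both, with the 0.1X sample as the least certain.

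The line for the table is: "The ymt gene is absent from six of the seven strains (86%), with the call at 0.1X depth being probable and the others well supported."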